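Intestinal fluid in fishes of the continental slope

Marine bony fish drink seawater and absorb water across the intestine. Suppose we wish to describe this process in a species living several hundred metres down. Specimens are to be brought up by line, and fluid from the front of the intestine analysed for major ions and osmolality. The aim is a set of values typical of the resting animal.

Let the fish recover at habitat temperature before estimating resting values. Allow weeks, renew the water daily, and sample at intervals until the readings stabilise. Dissect others on deck for comparison.

Immediate dissection alone can mislead. In blackbelly rosefish reeled from around 400 m, anterior Na⁺ is more than threefold the recovered level, osmolality is about 50% greater, and Mg²⁺ is lower. Seawater taken in during capture is the leading explanation, although it awaits proof. Other species and gear need their own check.

To make that check, place equally fasted, recovered fish in seawater containing a non-absorbed tracer. Sample some at rest and others directly after a tow that lasts as long, and warms as much, as the ascent.

If the tow changes nothing, diet, pressure or decompression could still explain a difference, so report deck and recovered values and call neither the wild baseline. If it raises tracer and Na⁺ and lowers Mg²⁺, regard the deck samples as altered by capture and adopt the recovered values.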